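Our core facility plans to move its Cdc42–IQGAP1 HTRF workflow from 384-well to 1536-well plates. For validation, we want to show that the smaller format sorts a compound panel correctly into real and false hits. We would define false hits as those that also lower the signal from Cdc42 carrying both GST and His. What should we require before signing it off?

Fix the definition first, or perfect agreement could simply reproduce a sorting error. Some compounds that disrupt native Cdc42–IQGAP1 lower your dual-tagged control while leaving His-GST unchanged.

In both plate formats, run dose responses against dual-tagged Cdc42 and His-GST, each at 100 nM, with matching antibodies and buffer. Classify compounds lowering His-GST at similar doses as interference. Retain those sparing it, and refer any that lower only the dual-tagged control for a selective Cdc42 binding test. Sign off when both formats agree on those assignments.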